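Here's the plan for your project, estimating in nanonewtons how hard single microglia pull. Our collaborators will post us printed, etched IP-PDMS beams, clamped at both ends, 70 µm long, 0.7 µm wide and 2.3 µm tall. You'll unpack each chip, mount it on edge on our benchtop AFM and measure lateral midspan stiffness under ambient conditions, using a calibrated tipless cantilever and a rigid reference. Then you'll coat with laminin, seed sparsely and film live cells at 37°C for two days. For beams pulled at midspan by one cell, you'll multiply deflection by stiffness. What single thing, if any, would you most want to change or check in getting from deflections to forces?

I need the stiffness measured on the AFM to be the stiffness the cell feels. The calibrated cantilever and rigid reference take care of instrument compliance, and mounting on edge loads the right axis. Calibrating after delivery captures etching and shipping changes, while selecting single cells at midspan matches the loading position. A thin laminin coat should add little rigidity.

But I would calibrate dry at room temperature and measure in warm medium. A modest modulus change would give a modest error, whereas a change in natural length could matter much more, because both ends are clamped. The lateral buckling strain is about π²/3 times the square of width over length. With 0.7 µm over 70 µm, that is only 0.03%. If IP-PDMS expands like ordinary silicone, roughly 0.03% per degree, warming by 15 degrees on a rigid chip gives over ten times that strain. That coefficient is a guess, and residual tension or expanding supports might prevent buckling. Even so, a taut beam would lose tension and soften, and slight swelling or leaching could shift it again. The dry stiffness could plausibly be wrong severalfold in a beam that still looks straight.

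I also wonder about linearity. Once deflection approaches the 0.7 µm width, the beam stretches appreciably and stiffens, and deflections I can readily film may be that large. However, that response also depends on the resting tension, so a fuller curve taken in air would not solve it.

The one thing I would change is to calibrate under culture conditions, on laminin-coated beams equilibrated in medium at 37°C. I would read forces from curves spanning the cells' deflections, and repeat a few after two days' soaking to catch drift.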